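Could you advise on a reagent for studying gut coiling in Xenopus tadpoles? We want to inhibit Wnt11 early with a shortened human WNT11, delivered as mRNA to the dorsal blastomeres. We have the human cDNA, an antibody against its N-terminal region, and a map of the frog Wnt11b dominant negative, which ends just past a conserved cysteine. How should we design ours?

That map invites you to read one protein's stopping place off another's. The difficulty is that relatives can line up neatly and still yield fragments that accumulate very differently. Copying it gives you human residues 1–283, a low-abundance and probably unstable product. Normally coiled guts might then reflect nothing more than a feeble block.

Let the embryos choose among a few designs. Even a native ending at that cysteine doesn't ensure that potency carries over between orthologs. Ending 12 residues sooner gives a better human inhibitor but a worse frog one.

Make 271, your likeliest candidate, along with 283 and some adjacent lengths. Inject equal amounts, including full-length and frog inhibitor controls. Confirm that your antibody's epitope lies within every human construct, and compare loading-corrected bands. Before raising tadpoles, pick a strongly accumulating form that causes loss of pitx2c, as opposed to the bilateral pattern of excess activity.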